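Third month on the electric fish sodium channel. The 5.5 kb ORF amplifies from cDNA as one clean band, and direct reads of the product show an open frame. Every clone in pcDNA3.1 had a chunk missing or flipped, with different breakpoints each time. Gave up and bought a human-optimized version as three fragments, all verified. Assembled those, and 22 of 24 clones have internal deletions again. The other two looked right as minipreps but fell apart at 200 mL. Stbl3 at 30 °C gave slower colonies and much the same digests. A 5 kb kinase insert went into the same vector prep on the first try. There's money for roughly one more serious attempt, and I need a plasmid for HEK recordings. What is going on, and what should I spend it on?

The intact ORF is almost certainly toxic to E. coli, so cells with broken inserts take over. That explains the varied breakpoints and collapse on scale-up, and why Stbl3, which mainly limits recombination, didn't help. Standard optimization aims for expression and can leave the likely culprits, such as cryptic bacterial promoters, in place.

I'd spend the money on resynthesis with the DNA as different from native as possible. Choose the most divergent synonymous codons, breaking ties away from your failed version. Remove repeats, promoter-like motifs, extreme GC and rare-codon runs, confirm the translation, and turn the supplier's optimizer off. This can stabilize a sodium channel but isn't guaranteed, so make payment conditional on verified DNA at final scale, ideally in a low-copy CMV backbone.

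Alternatively, reuse your fragments and insert a short, proven mammalian intron with stops in all frames, which HEK cells splice out but bacteria can't. Map several deletions and put it early in their shared region, downstream of any predicted bacterial promoter. If they share none, use two spaced introns. Check predicted splicing and confirm by RT-PCR.

Either way, transform a copy-reducing strain such as CopyCutter EPI400, grow at 25 to 30 °C, pick small colonies and harvest before saturation. Pool small cultures and whole-plasmid sequence the batch you'll transfect. Record against mock-transfected cells, since even an intact construct may give small currents.

Meanwhile, sequence any remaining DNA from those two good minipreps. If either is intact, about 1 µg per 35 mm dish with a GFP marker could get you recording now. Your fallback is to skip bacteria: amplify CMV through the polyadenylation signal from the assembly reaction with a high-fidelity polymerase, sequence the product and transfect it directly.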